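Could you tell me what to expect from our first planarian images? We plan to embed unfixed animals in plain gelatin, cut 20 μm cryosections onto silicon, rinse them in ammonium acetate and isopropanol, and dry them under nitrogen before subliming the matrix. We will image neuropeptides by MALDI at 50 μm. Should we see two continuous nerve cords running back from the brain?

Polymer peaks from OCT embedding medium are the usual fear, but you are using plain gelatin.

I would look instead at the moment when liquid evaporates from a soft, porous solid. As a liquid surface retreats into tiny pores, it pulls on their walls, and a weak structure can tear. That is probably why rinsed, unfixed planarian sections crack under nitrogen. Expect fissures, and wherever one crosses a cord, your map may show a break that the animal never had.

This damage matters even with 50 μm pixels, and a desiccator causes it too. Use supercritical CO₂ drying, which minimizes cracking while leaving neuropeptides detectable and in place. Rinse for 10 s in ice-cold 150 mM ammonium acetate and 30 s in isopropanol, then submerge the wet section in isopropanol in a critical point dryer. Fill slowly with liquid CO₂, purge for 4 min, and hold above 1200 psi and 31 °C for 4 min. Bleed slowly to 550 psi with the chamber warm, and vent. Some tissue may still be lost, so photograph each section before rinsing and after drying, and check any break in a cord against those pictures.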